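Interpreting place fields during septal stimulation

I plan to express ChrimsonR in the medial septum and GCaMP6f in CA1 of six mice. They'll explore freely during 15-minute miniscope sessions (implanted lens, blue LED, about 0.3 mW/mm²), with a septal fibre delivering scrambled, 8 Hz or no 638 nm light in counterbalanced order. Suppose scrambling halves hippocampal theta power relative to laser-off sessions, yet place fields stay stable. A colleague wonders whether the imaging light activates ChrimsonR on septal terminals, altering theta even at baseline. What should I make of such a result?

I start with what pairing a red opsin with GCaMP relies on: the imaging light must barely excite the opsin. That is easiest when the opsin lies outside the illuminated tissue, but septal axons reach CA1, and ChrimsonR does absorb blue light, so your colleague's mechanism is real.

How large would it be? Opsin sensitivity is usually characterised in cell bodies given light pulses. Here, thin axons receive steady, off-peak light at only 0.3 mW/mm², which fades quickly below the lens. I might expect slight local depolarisation, but shifting theta would require substantial recruitment of a widely distributed projection, and the septal cell bodies pacing it are millimetres away. That seems unlikely. The LED is also on in every condition, so the halving is attributable to the scrambled red light. Comparing theta with the LED on and off at matched running speeds would settle the baseline question cheaply.

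I would take the result at face value: CA1 place fields remain stable despite a roughly 50% loss of theta power during free exploration. I would stop short of calling theta dispensable, since half its power remains, and GCaMP6f is too slow to show whether phase precession survives.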